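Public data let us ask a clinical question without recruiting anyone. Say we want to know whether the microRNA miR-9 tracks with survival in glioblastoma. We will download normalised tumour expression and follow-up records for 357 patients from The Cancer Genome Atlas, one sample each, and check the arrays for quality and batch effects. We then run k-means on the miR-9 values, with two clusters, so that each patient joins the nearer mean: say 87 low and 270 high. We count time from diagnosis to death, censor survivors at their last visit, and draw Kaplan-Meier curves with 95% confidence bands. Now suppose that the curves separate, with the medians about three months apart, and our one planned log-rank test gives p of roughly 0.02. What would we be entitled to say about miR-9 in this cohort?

A survival split can be spurious if the cut-off was chosen to produce it. Here, however, k-means sees only expression values, and there is one planned test, so the p value is not inflated by a search for the best threshold. The clusters need not be natural biological classes, since k-means will divide any distribution, but the comparison remains valid.

What the array checks cannot see is who ends up in each group. Age, performance status, treatment and molecular subtype all affect survival, and miR-9 may vary with subtype. For example, IDH-mutant tumours occur in younger patients, carry a much better prognosis and make up roughly 5 to 10% of such older glioblastoma series. If nearly all fell in the larger group, they could shift its median by a month or two, as a rough estimate. Such imbalances could therefore explain an appreciable part of a three-month gap, although nothing given shows that they do. They would undermine a claim that miR-9 drives outcome or adds independent information. They would not undo the finding that it tracks with survival, which is the question posed, because a marker can track survival by reflecting subtype.

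The justified statement is that miR-9 level is associated with overall survival in this cohort: the 87 low and 270 high expressers differ by about three months in median survival, with a log-rank p of about 0.02. This should be reported as a modest, unadjusted association, with its direction and a hazard ratio and confidence interval. It does not establish causation or useful prediction for individual patients. A claim of independent prognostic value would need a Cox model including age, performance status, treatment, and IDH and MGMT status where available, followed by confirmation in another cohort.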